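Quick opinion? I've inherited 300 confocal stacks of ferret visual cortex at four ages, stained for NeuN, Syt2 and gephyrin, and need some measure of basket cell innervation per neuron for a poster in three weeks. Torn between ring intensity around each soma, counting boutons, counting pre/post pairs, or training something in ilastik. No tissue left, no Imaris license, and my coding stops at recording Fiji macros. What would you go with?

I'd count Syt2 boutons around each soma in a single plane and report boutons per 100 µm of perimeter. It's manageable with recorded macros and tolerates staining differences better than ring intensity. Pairs add a second threshold, and gephyrin clustering itself changes with age. Requiring gephyrin can also miss real somatic basket synapses in mouse cortex, and may do so in ferret.

Have someone code the filenames, then choose three or four stacks per animal from the same layer, aiming for 20 to 30 neurons per animal. Take each cell at its widest plane through the nucleus, at a similar depth below the section surface. Outline the NeuN profile with the wand or by hand, measure its perimeter, and save the ROI so you can rerun everything.

On the Syt2 channel, record Subtract Background (radius about 2 µm, converted to pixels), a one pixel Gaussian blur, one automatic threshold method such as Otsu, and Watershed. Shrink the soma ROI by 0.5 µm, use Make Band at 1.5 µm, and run Analyze Particles, starting at 0.2 to 3 µm². Check against hand counts on ten cells per age before running the rest. Allow a week for setup, a week for counting and a week for the poster.

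Look at the youngest age first. Syt2 expression rises during development, so a low count could mean boutons are present but undetectable. Calling the measure "Syt2-positive perisomatic boutons" covers that. Plot one point per animal, and show perimeter too, since soma growth can dilute density.

If boutons merge into continuous rings, or your pixels are coarser than about 0.2 µm, report the fraction of the band covered by Syt2 instead. If thresholding fails across ages, ilastik is worth an afternoon and needs no coding: train one classifier on all four ages and feed its masks into the same macro. Save gephyrin for an example panel showing postsynaptic partners, without expecting it at every bouton.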